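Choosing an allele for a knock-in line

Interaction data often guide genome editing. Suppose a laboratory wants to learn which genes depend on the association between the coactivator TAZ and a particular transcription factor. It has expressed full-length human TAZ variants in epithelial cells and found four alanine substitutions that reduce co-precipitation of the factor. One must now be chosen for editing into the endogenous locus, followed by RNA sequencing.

First retest every substitution in TAZ that also carries S89A, which removes a major inhibitory phosphorylation site. A mutation can raise phosphorylation at a distant site and lose binding because the whole protein is inhibited, even when expression looks normal. With such an allele, the effects of general TAZ inhibition would be credited to one interaction.

Confirm the isoform's numbering, then run wild type, S89A, four singles and four doubles together. Probe the precipitates for TAZ, the factor and phospho-S89, with S89A as the antibody's negative control. Express each signal per unit of precipitated TAZ. Judge singles against wild type and doubles against S89A, which may itself bind more.

Raised phosphorylation with restored binding in the double suggests a regulatory allele, which is unsuitable here. Partial restoration allows both roles. Choose an allele that is defective on both backgrounds, folds properly and retains a second partner, and measure its signalling separately. TAZ has other regulatory sites, so follow up any whose phosphorylation increases as binding declines. How often alleles mislead in this way is unknown.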